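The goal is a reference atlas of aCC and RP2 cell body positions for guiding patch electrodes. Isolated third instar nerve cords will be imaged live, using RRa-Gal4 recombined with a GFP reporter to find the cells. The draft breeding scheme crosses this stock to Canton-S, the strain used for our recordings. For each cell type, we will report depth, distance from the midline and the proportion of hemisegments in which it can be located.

Atlas specimens will instead carry two copies of the driver-GFP chromosome. The Canton-S cross supplies just one, which is expected to reveal aCC but leave RP2 largely undetectable by this stage. Those cords would make RP2 seem scarce and base its coordinates on whichever cells happened to be bright enough.

We will therefore collect larvae from homozygous parents. If the Canton-S background is required, we will backcross the chromosome into it, confirm both transgenes and restore homozygosity before imaging. Any heterozygous cords will be analyzed separately and contribute only aCC measurements.

Support for the dosage effect is qualitative, and findings elsewhere are inconsistent. An initial batch of each genotype will therefore be dissected with the body wall attached and stained for GFP and HRP. We will seek RP2 posterior to aCC and record labeling frequency on muscle 1 and on muscles 2, 9 and 10. A missing fluorescent soma will be entered as undetected, since it establishes neither cell loss nor absence of Gal4 activity.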